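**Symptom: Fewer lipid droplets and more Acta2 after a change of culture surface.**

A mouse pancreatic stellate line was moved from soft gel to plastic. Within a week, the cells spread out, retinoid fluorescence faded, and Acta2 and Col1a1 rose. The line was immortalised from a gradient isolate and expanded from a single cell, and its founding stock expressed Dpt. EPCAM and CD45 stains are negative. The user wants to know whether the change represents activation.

**Likely cause:** The cells have activated on the stiff surface, as stellate cells usually do.

A shift in cell proportions would be a competing explanation in a primary gradient isolate. Mesothelium can form a large minority of those cultures while escaping retinoid, droplet, FABP4, EPCAM and CD45 screening. There you would compare Msln, Upk1b and GPM6A with Dpt and SCA1, and sort for SCA1 if necessary. This line descends from one cell and carries a fibroblast marker, so it has no co-purified mesothelial population that could take over. No further purification is needed.

**Action:**

1. Split one flask between soft gel and plastic, matching the coating, seeding density and medium.
2. Harvest both on the same day.
3. Measure Acta2 and Col1a1 against stable reference genes, and stain spare wells for droplets and alpha-smooth muscle actin fibres.
4. Repeat with independently thawed vials.

If the changes follow the plastic, report activation. Return to soft gel for experiments that need a less activated baseline.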